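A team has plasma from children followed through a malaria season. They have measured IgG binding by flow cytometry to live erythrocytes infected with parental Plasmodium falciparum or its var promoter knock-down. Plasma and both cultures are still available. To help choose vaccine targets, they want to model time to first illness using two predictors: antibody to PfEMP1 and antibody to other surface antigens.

**1. Can knock-down binding serve as the second predictor?**

It needs correcting first. The knock-down appears to retain some PfEMP1, which may account for about half its signal. Protection associated with PfEMP1 antibodies could therefore be credited to other targets.

**2. How should the predictors be obtained?**

Use a matched SBP1 knockout, which cannot traffic PfEMP1 to the surface, or treat intact knock-down cells with 10 µg/mL trypsin for 15 minutes at 37 °C, then inhibit and wash. Stain alongside mock-treated parental cells. With background-corrected signals T for this baseline and P for the parent, enter P − T for PfEMP1 and T for other antigens.

**3. What could still mislead the model?**

The dose could. RIFINs reportedly survive 10 µg/mL but are cleaved at 1 mg/mL. Evidence for the correction is limited, so look for a plateau across 0, 5 and 10 µg/mL and confirm RIFIN and STEVOR survival by Western blot. Trypsin-resistant PfEMP1 also defeats the digestion, and T cannot single out any one vaccine candidate.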